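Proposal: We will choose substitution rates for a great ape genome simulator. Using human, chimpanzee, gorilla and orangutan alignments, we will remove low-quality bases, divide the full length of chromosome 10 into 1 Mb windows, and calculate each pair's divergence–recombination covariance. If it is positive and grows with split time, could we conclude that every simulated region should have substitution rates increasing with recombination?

Review: A rule for every region is being drawn from one figure for all regions together. Such figures hide a local response whenever other parts fail to share it. Microscopists meet this in hair cells, where the top of the cell stays bright, probably from trapped calcium dye, and obscures a real dimming lower down.

Here the obscuring part would be the chromosome ends, and they can do more than dilute. With heavy recombination and about 5% faster divergence, they can make the total positive while the middle half has a negative covariance that falls with split time. Your simulator would then have the interior relationship backwards, missing a slowdown consistent with purifying selection.

The conclusion would not follow. Laboratories disagree about this reversal, so please test chromosome 10 directly. Fit covariance against split time for both the middle half and the full length. Half of each slope estimates the covariance of substitution rate with recombination. Try several cutoffs, and if the interior stays negative, give it its own rule in the simulator.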